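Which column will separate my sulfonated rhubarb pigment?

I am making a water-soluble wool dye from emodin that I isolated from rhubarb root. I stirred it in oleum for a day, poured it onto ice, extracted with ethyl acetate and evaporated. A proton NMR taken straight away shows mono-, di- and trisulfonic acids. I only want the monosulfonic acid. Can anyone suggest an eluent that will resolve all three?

Spectra like yours arise because oleum forces on extra sulfonic acid groups, which start leaving once it is gone. You might expect a stubborn disulfonated isomer to survive, but with emodin none does, so separating now wastes future product.

Stir the whole crude, unneutralized, in acetonitrile/hexane at room temperature. In about three hours, essentially one monosulfonic acid remains. Check both layers and any solid by NMR against an internal standard, then run silica with 10:1 ethyl acetate/ethanol. This is established only for emodin, so other pigments need their own time course.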